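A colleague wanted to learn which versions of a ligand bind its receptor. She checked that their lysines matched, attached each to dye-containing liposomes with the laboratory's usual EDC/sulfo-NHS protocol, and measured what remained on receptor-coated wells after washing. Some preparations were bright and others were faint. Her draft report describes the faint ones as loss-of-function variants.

The draft's conclusion goes beyond the measurement. A few substitutions elsewhere in a protein can spoil amine coupling while sparing receptor binding, probably by reducing attachment or burying the binding face. Her lysine check cannot exclude this, although its prevalence is uncertain. She should repeat the comparison through a single attachment site, using BirA to biotinylate a common Avi-tag distant from that face. Each ligand then goes onto the same streptavidin liposomes at matched molar loading, no higher than the titration peak. Until then, the faint signals remain possible coupling artifacts.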